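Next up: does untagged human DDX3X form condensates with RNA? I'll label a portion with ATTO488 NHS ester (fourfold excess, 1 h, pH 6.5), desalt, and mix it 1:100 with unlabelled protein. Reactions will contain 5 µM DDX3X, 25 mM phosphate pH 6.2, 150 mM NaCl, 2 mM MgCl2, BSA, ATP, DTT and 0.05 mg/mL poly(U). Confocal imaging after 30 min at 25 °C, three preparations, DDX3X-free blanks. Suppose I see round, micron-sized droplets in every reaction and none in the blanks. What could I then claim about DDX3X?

The dye could alter condensation, since it changes the protein's charge and adds an aromatic group. However, only about 1% of your molecules come from the labelled portion, roughly 50 nM, and NHS labelling at pH 6.5 is slow enough that each should carry few dyes. That trace would have to drive the other 99% into droplets, which is unlikely for a protein whose disordered tails already favour self-association. Any disruption evidently wasn't enough to prevent them.

Your blanks make droplets of BSA, poly(U) and magnesium alone unlikely, provided you also inspect them in transmitted light, since they lack the fluorescent protein. The remaining limit is that every reaction contains RNA, so you cannot tell whether DDX3X needs it or recruits it.

You could claim that untagged human DDX3X, visualised with 1% labelled tracer, reproducibly forms micron-sized condensates at 5 µM in the presence of poly(U) and ATP, at pH 6.2, 150 mM NaCl and 25 °C. To claim RNA dependence, omit poly(U), and to show RNA incorporation, label it. Roundness suggests liquid behaviour, but calling the droplets liquid would need fusion or photobleaching recovery.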